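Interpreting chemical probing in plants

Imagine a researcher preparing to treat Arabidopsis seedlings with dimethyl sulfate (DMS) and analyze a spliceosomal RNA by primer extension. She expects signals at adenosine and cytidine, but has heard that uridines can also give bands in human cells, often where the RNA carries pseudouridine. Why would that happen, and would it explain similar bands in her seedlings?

The likely reason is that DMS reacts more readily with pseudouridine than with uridine, although the base's surroundings could be responsible instead. The association is known from human telomerase RNA overexpressed in HEK293 cells, and laboratories' results differ, so plant RNA must be checked directly.

The carbodiimide CMCT provides the test, because its adducts on pseudouridine survive alkaline stripping. A probable site stops primer extension in CMCT-treated seedling RNA, but not in untreated RNA or a CMCT-treated unmodified transcript. Retain reproducible uridine bands as possible pseudouridines, and complete this mapping before invoking structure.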